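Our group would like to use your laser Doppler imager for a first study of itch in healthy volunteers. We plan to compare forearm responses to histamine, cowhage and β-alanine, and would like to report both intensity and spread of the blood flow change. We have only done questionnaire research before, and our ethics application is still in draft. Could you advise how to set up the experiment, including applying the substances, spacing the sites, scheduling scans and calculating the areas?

I'd use two volar sites per forearm, 10 cm apart, in randomised order. Prick through 1% histamine, rub in 40 to 45 cowhage spicules for 45 seconds, and inject β-alanine intradermally (90 µg in 10 µl). Keep cowhage on spicules, since injected extract can cause a large flare, probably by reaching deeper nerve endings. Rotate matching controls (saline prick, autoclaved spicules, vehicle injection) through a second visit. Put all these in your ethics application, and exclude recent antihistamine use.

Acclimatise volunteers for 20 minutes at about 22°C and support the arm. Scan at baseline, then every two minutes for 20 minutes, with fixed settings and itch ratings every 30 seconds. Let itch resolve between sites.

For spread, count pixels exceeding the baseline mean plus two standard deviations and multiply by pixel area. For intensity, report the mean increase within a fixed region. With these routes, expect substantial flare only from histamine, and pilot on two or three people.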